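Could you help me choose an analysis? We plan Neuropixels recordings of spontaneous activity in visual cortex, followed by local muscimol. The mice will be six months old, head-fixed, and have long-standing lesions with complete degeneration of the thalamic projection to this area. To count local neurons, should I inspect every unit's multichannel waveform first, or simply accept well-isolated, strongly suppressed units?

You would be identifying something by its response to a blocker. That misleads when a second population is both recorded and suppressed, because the two get pooled.

In intact mice, thalamic axons can be that population, losing about 80% of their firing under cortical muscimol, possibly through lost feedback. Results differ among labs, so there one checks for residual spikes beside silent neurons and a slow, broad second peak, and confirms by silencing the thalamus.

Your mice have no thalamic axons left in the area to misclassify, and axons from other cortical areas give weak or undetectable signals. Take the second option. Sort as usual, compare each unit's rate before and after muscimol, and count the well-isolated, strongly suppressed units as local neurons.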